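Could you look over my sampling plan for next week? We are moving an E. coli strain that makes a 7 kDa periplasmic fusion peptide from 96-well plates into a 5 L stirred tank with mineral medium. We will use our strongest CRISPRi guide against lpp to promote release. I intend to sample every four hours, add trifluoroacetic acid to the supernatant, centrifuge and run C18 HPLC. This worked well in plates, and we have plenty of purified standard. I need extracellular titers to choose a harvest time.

Going straight to HPLC could make a productive run look almost empty. Strong Lpp knockdown in a tank causes vesicle shedding, and peptide inside those outer membrane vesicles probably escapes acid extraction. Success in plates does not exclude this, and neither does recovery of a spike, which is already free in solution.

Make a gel your primary assay. At each time point, pellet the cells and save supernatant without acidifying, filtering or ultracentrifuging it. Heat it in SDS sample buffer, then run several dilutions on a Tricine gel beside a series of your standard and a preinduction sample. Stain with Coomassie and quantify the intact band within the linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

Inject matching early, middle and late samples, and switch to HPLC only if all agree with the gel within replicate error. Otherwise, choose your harvest from the gel, remembering that purification may recover less. The evidence for this problem comes from a single peptide and host, so that comparison is your test of whether it affects you.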